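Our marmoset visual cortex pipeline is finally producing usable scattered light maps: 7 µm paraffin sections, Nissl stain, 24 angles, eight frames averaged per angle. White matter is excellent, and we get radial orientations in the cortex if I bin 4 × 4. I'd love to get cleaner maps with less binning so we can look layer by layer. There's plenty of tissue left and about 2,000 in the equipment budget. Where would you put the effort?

I'd put the effort into scanning sections still in paraffin. Scattering depends on refractive index differences, which wax probably increases around fine fibers. Dewaxing loses cortical signal, and staining only partly restores it.

Cut neighbors at 7, 12 and 20 µm, dry them below the wax's melting point, and image them unstained without mountant. Keep adjacent Nissl sections for layer boundaries. The gain in resolution is uncertain, so scan each twice and choose whichever gives the most repeatable cortical angles at 2 × 2. If wax falls short, try dewaxed sections in water and then air dried (possibly grainier), or a silver fiber stain such as Bielschowsky.

Expose for cortex, letting white matter saturate, and expect much shorter exposures in wax. If your existing slides are limited by shot noise, 32 frames at 2 × 2 should roughly match today's 4 × 4.

Spend the money only if extra frames help, starting with a brighter, well collimated LED. Otherwise, pool pixels along layers to preserve laminar resolution.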